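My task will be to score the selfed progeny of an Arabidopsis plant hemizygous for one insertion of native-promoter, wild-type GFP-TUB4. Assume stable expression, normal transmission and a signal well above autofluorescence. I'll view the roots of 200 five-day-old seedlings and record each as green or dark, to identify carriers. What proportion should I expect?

This uses a tagged subunit as a marker, and a tissue can make such a protein without assembling it into anything. That does happen here. Wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, where seeing filaments calls for the T166A substitution, which probably works by avoiding phosphorylation.

But poor incorporation can mislead me only if my answer depends on where the protein sits within the cell. I'm recording green or dark, and cytosolic GFP still fluoresces. A diffusely glowing root identifies a carrier perfectly well.

I expect three green seedlings to each dark one, or roughly 150 of the 200. I'll use the line as it is and count.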